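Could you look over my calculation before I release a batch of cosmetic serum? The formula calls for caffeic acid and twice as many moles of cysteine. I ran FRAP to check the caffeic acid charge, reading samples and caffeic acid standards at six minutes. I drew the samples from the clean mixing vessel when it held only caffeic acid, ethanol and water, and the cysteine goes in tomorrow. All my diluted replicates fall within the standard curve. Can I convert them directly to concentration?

Your colour arises when caffeic acid reduces iron(III), producing a blue iron(II) complex. When a small thiol shares the tube at twofold excess, that signal can rise to double or even nearly five times its proper size. Measuring the phenol then calls for mercury(II) masking.

You sampled before any cysteine was added, so that interaction cannot have occurred. Go ahead with your usual calculation. Subtract the solvent-matched blank, read each concentration from the caffeic acid curve, and multiply by the dilution factor. Then compare the mean with your specification for this stage.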